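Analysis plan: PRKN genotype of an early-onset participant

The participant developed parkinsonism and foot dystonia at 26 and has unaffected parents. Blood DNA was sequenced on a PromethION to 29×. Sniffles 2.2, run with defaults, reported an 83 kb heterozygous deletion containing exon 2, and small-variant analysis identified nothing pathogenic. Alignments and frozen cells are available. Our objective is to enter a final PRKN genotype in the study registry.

A single call can arise from a true carrier or from a compound heterozygote whose larger variant was discarded. Sniffles filters deletions exceeding 50 kb when central depth is above about 0.66 of flanking depth, which uneven coverage can cause despite the expected 0.5. The entry will read "undetermined" pending four checks.

1. We will inspect depth across PRKN and several flanking megabases, with bin width set from noise in normal regions. Copy number equals twice local depth over the diploid baseline.
2. We will seek filtered events using `--long-del-coverage 1.5 --long-dup-coverage 1.1`, requiring depth and junction support.
3. We will define gains by their depth boundaries, since tuning and realignment may leave them uncalled or oversized.
4. We will phase variant pairs with reads or, failing that, optical mapping (over 100×, molecule N50 above 230 kb), retaining sequencing breakpoints.

Carrier status requires normal dosage at every other exon and no credible second variant from relaxed or small-variant calling. Because the procedure rests on few samples, known positives will be analysed in parallel.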